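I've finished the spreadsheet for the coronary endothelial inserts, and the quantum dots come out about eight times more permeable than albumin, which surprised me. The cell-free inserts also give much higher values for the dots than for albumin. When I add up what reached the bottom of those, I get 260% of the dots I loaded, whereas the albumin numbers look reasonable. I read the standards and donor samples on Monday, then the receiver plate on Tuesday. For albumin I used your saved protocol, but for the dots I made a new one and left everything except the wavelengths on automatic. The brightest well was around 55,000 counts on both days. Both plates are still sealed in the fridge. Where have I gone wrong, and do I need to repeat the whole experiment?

The likeliest culprit is automatic gain, and you probably only need to reread the plates. The reader scales each plate to its brightest well, which explains 55,000 counts on both days. Your dilute receiver samples were therefore amplified more than Monday's standards, giving the impossible 260%. The saved albumin protocol presumably uses a fixed gain.

- Compare the gain in the two original files. A higher value on Tuesday confirms it.
- Bring both plates to room temperature in the dark, spin briefly before unsealing, and check for evaporation.
- Read them in one session with identical fixed gain, focal height and flash count, keeping the top standard below saturation.
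- If the receivers are too dim, raise the gain and read diluted standards and donor samples alongside them, matching medium and well volume.

Recalculate everything from the new readings, since dividing by 2.6 would wrongly assume that every dot crossed. Donor plus receiver should total about 100%, or less if dots stick to the insert, and the dots should cross cell-free inserts more slowly than albumin.

If those checks pass and the dots still outpace albumin across cells, that may be real. Polymer-coated streptavidin dots appear to cross through cultured endothelial cells, though other coatings may differ. Look for dots inside the cells by confocal, and judge the junctions by albumin.

If the gains matched or recovery stays high, make fresh standards in the receiver medium, since dot brightness depends on the buffer, and check blanks, dilution factors and chamber volumes. I'd repeat the experiment only if the stored samples have dried or aggregated.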